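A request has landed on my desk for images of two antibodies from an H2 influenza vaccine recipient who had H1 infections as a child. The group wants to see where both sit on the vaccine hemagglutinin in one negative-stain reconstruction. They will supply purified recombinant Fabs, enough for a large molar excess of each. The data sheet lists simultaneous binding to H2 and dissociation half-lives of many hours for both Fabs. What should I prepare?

I will make one complex, containing H2 and both Fabs, and process it normally.

The donor's history did make me think of serum mapping. There, Fabs can appear after H2 vaccination at a new site on H1 while remaining undetected on H2. Although that has been seen for only one donor's response to one epitope, I would use both proteins and both bleeds if I were cataloging a serum response.

Neither proposed explanation applies to these tubes, however. One is that weakly bound Fabs let go of H2 during purification, but these stay attached for many hours, far longer than a column run. The other is that scarce Fabs lose out through particle sampling or competition. I will be adding two pure Fabs in excess, and they bind together. The group also wants only their positions on H2, so no conclusion depends on an empty site.

I will mix the Fabs with H2, isolate the complex by size exclusion, stain with 2% uranyl formate, and send back the reconstruction with both footprints marked.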